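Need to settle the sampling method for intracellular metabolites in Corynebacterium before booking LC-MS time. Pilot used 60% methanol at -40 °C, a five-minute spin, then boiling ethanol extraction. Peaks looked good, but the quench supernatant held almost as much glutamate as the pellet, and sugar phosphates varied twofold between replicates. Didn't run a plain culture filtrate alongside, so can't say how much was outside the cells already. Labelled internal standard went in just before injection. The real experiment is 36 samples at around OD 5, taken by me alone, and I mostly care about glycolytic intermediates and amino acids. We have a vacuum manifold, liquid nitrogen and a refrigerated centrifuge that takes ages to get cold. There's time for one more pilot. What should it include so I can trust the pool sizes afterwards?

I'd pilot fast filtration against a whole-broth reference and drop the methanol spin. Corynebacterium is known to leak on cold methanol quenching, although it also exports glutamate, so your pilot can't separate the two. The sugar phosphate scatter could come from leakage, residual metabolism or extraction losses, none of which your late standard corrected.

Take four or five replicates of each of these from one culture at OD 5:

- For fast filtration, put 1 mL on a prewetted 0.45 µm membrane, 47 mm across. Rinse briefly with culture-temperature medium of matching osmolarity, containing the carbon source, and plunge the filter into liquid nitrogen, ideally within 10 seconds. Cold or dilute washes cause leakage.
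- Repeat without the rinse, to see whether washing changes the pools or just removes medium.
- For the reference, put whole broth straight into cold extraction solvent and collect a cell-free filtrate at the same moment. The difference estimates the intracellular pool, though poorly for compounds that are mostly outside.

Add labelled standard with the extraction solvent, ideally a uniformly 13C-labelled cell extract. Use 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid at -20 °C for about 15 minutes, then neutralise with ammonium bicarbonate. Extract an extra set of filters in boiling ethanol for comparison, and re-extract some residues to check completeness. Include a medium-only filter blank and a dry weight measurement, and check the whole-broth samples for ion suppression.

I'd accept filtration if replicate CVs are below about 20%, pools agree with the reference within about 20%, and adenylate energy charge is around 0.8 or higher. Amino acids should do well, but glycolytic intermediates turn over in seconds. If they shift, use whole broth minus filtrate for those and filters for amino acids.

Practise with a timer first, halving the volume if filters clog. For the real 36, stagger the cultures, prelabel the tubes and store filters at -80 °C, so you can extract later in randomised batches.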